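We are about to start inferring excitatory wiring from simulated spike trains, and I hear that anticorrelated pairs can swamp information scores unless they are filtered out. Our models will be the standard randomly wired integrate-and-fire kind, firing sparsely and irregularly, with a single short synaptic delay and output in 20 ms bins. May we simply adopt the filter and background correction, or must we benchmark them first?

You can adopt them directly, because yours is the setting where they are known to work. Mutual information and transfer entropy give credit for dependence of either sign, so anticorrelated pairs, most with no connection, occupy many top places and drive up the threshold. The filter can increase the connections found at 80% precision seven- to ninefold.

Begin by reducing each bin to spike or no spike. For a sender in one bin and a receiver in the next, let n11 count the occasions when both fire, n00 neither, n10 the sender alone and n01 the receiver alone. Give the pair's information score the sign of n11·n00 − n10·n01, and carry forward only positive scores.

Next, find the power that leaves those scores least skewed and apply it. For each pair, average the sender's other outgoing scores, average the receiver's other incoming scores, and multiply the two. Regress the transformed scores on this background and save the residuals. This should add almost as many connections as the filter, though the filter may owe its lead to going first.

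Finally, multiply the standard deviations of the sender's outgoing and receiver's incoming residuals to get v, and divide the pair's residual by sqrt(max(v, median v)). Expect only a small benefit with information scores. The step becomes decisive with lagged coincidence counts.

The resulting ranking won't reveal inhibitory or unused synapses, and rejected pairs shouldn't be labeled inhibitory.

A check would be due on moving to real recordings or another network type. Varied delays also deserve attention, since an excitatory synapse can turn negative at the wrong lag. Given precise spike times, you would then examine 1 ms cross-correlograms, try signing at each pair's peak and test that pipeline in matching simulations.

For the models you describe, build in the filter and correction from the first run.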